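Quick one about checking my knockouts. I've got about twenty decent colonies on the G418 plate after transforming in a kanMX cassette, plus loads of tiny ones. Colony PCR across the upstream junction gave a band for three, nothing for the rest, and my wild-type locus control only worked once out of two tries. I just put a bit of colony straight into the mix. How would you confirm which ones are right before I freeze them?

I'd restreak the three positives and five or so other large colonies on fresh G418 (usually 200 µg/mL in YPD), then test single colonies using extracted DNA. Your three are promising, but with a control that works half the time, the blanks tell you little. Too much colony inhibiting the PCR is the likeliest cause. Ignore the tiny colonies, which are usually background, unless you expect the deletion to slow growth.

For a quick prep, suspend a small colony in 100 µL of 200 mM lithium acetate with 1% SDS and heat at 70 °C for five minutes. Add 300 µL of ethanol, spin at top speed for three minutes, wash with 70% ethanol and dry briefly. Resuspend in 100 µL of water, spin down the debris and use 1 µL per PCR.

Run three reactions per clone: the upstream junction, the downstream junction and one inside the deleted ORF. Each junction needs one primer in kanMX and one in the genome beyond your homology arms. Aim for products under 1 kb, and include the parent strain and a water control. A correct haploid gives both junctions at the expected sizes and no ORF band, while the parent gives only the ORF band. Amplifying an unrelated locus confirms that each prep works. If the parent's ORF reaction is still unreliable, dilute the template tenfold and try an annealing gradient.

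Both junctions plus an ORF band suggest a mixed colony, a duplicated gene or a diploid, where that is the expected heterozygous result. Restreak and retest if yours should be haploid. Resistant clones with good DNA but neither junction probably integrated elsewhere. For ambiguous ones, amplify across the whole locus and sequence the product.

Freeze two or three independent confirmed clones in 15% glycerol at −80 °C, so you can check that any phenotype appears in all of them.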